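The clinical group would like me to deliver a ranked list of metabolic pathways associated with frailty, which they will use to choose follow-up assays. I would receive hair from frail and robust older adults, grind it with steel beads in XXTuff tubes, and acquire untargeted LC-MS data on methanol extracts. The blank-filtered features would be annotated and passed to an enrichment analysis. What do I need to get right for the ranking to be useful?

A feature reaches the enrichment software only after methanol has extracted it, the instrument has detected it, and it has cleared the blank filter. Methanol also collects compounds from the preparation, and it collects more when used in the milling tube. That lifts the blanks, so real metabolites overlapping the contaminants can be deleted. A pathway that loses several members could slide down my ranking with no sign of why. The main thing, then, is to get the powder into a clean tube before it meets solvent.

1. I'll give the milling tubes three rinses with 1 mL of methanol, wash the beads three times each in water and isopropanol, and dry both.
2. I'll vacuum-dry the washed hair to constant mass, allowing about five hours, so that water doesn't distort the weights.
3. I'll snip it to roughly 1 cm and mill it dry with three beads for about 30 seconds. On our Mini-BeadBeater-24, going longer yields no more features.
4. I'll pour the powder into a clean, tared Eppendorf tube, with no beads, scraping or rinsing, and record its mass.
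5. Only then will I add 1 mL of methanol, sonicate on ice for an hour, and centrifuge. I'll dry the supernatant and take it up in 100 µL of 1:1 acetonitrile and water for LC-MS.
6. I'll carry blanks through all of this, including milling and a mock transfer, because some contamination may survive. Features under three times their blank intensity will be removed.
7. I'll divide each remaining intensity by the transferred powder mass. Otherwise, a difference in powder recovery between the groups could pass for a shift in many pathways at once.
8. I'll compare frail with robust participants on those normalized values, annotate the features, and run the enrichment with the retained, annotated metabolites as the reference set. That is the ranking I'll send to the clinicians.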